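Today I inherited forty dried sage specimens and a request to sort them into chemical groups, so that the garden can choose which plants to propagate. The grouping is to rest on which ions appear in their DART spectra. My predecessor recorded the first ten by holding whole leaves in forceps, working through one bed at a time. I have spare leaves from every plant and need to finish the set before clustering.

Rerun all forty inside filter-paper cones before clustering anything. Bare leaves can burn and drop particles into the inlet just as powders do, so my groups could simply reflect run order. After cleaning the interface, I will fold a 7 cm disc in half twice, put 10 mg of leaf in the point, and clamp it shut with that point on the gas axis. Solids stay in and analytes pass out. I will start at 350 °C for 30 seconds, run empty cones between plants, and check in triplicate that faint ions remain detectable.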